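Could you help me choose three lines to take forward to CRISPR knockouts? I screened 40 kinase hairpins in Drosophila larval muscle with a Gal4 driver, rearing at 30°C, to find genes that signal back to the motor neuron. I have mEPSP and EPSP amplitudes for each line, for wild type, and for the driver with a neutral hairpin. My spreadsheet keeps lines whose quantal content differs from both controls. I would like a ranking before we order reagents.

These recordings come from synapses that may be compensating before any hairpin acts. At 30°C, muscle Gal4 alone can shrink minis by roughly a third and raise release by about half. A hairpin that blocks this response returns quantal content to the wild-type level, so your filter could discard your best candidates.

Rebuild the shortlist from all 40 lines.

1. Calculate each junction's quantal content as mean EPSP divided by mean mEPSP.
2. Compare the driver control with co-reared wild type. Evidence for this offset is narrow and does not cover RNAi, so use your own measurement.
3. Test each line against the driver control only. Keep those with similar minis but lower release, and those whose smaller minis bring too little extra release to preserve the EPSP.
4. Check hairpin-only larvae against wild type for leak or insertion effects.
5. Retest at 25°C with verified knockdown, because heat combined with impaired receptors can itself defeat compensation.

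Give priority to genes whose defect survives cooling, under conditions where a comparable receptor impairment is compensated.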